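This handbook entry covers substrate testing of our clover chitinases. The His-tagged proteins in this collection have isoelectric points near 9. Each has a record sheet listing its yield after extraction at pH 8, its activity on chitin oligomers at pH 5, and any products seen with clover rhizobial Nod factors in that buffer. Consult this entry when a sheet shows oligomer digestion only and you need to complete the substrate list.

Retest first, because routine conditions can conceal Nod factor cleavage while sparing oligomer digestion. Apply every change, since the crucial one is unknown.

1. Extract cold and elute at pH 7.5 to stay clear of the isoelectric point.
2. Immediately add one volume of glycerol and neutralise with acetate, aiming to preserve activity.
3. Use the enzyme fresh and strongly diluted, which makes dialysing out imidazole unnecessary.
4. Assay in pH 7.0 phosphate, because pH 5 may be unsuitable.

Support comes from a single enzyme, so check persistent negatives at pH 5, 6 and 7.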